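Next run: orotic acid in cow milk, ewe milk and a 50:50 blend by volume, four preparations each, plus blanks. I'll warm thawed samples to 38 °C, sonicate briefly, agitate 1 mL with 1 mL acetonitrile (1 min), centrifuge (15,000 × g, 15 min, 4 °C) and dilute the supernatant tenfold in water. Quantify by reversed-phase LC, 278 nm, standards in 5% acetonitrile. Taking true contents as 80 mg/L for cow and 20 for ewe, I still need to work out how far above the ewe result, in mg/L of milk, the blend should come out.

Equal volumes of milk at 80 and 20 mg/L give a true blend content of 50 mg/L. Whether the measured gap matches the true one depends mainly on recovery, since the standards never pass through the precipitation step.

Orotic acid could in principle precipitate or be carried down with the protein. At milk pH, however, it is a small anion found mainly in the serum phase, with little protein binding. After acetonitrile addition its concentration is at most about 40 mg/L, which should remain dissolved in a half-aqueous mixture even at 4 °C. Liquid trapped in the pellet has about the same concentration as the supernatant, so it reduces the volume recovered without depleting the aliquot. Even a uniform 10% loss would reduce the gap by only 3 mg/L, and there is no particular reason to expect that much.

Ewe milk also contains more fat and protein, whose removal leaves slightly less liquid and concentrates the extract. Together with contraction on mixing the solvents, this should raise results by roughly several percent, shifting the gap by only 1–2 mg/L.

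The overall dilution is twentyfold and leaves 5% acetonitrile, matching the standards. The injected solutions should therefore contain about 4.0 mg/L for cow, 1.0 for ewe and 2.5 for the blend. After multiplying by 20, the blend should read about 50 mg/L of milk, which is about 30 mg/L above the ewe result.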